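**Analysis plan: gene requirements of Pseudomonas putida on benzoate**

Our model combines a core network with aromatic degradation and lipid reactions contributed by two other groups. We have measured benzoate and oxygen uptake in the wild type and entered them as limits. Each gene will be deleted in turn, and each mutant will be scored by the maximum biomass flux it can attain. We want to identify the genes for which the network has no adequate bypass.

Run ordinary flux balance analysis on the model as it stands. For each deletion, set the disabled reactions to zero, impose Sv = 0 and the uptake limits, and maximize biomass flux. Divide by the wild-type optimum, and call the gene required if the ratio falls below a cutoff chosen beforehand, here 0.05.

The contributing groups may have written their reactions on different scales. That matters when an objective adds fluxes from many reactions, as MOMA and total-flux minimization do, because multiplying a reaction's coefficients by a factor divides its flux and changes its weight in the sum. A search for the state closest to the wild type would therefore call for distances in metabolite turnover.

This screen maximizes one flux. Rescaling an internal reaction together with its bounds leaves the attainable growth rates exactly the same, so no correction is needed.

Make the routine checks of elemental balance, gene-to-reaction rules and medium composition. Report the scores as growth capacities, since a newly made mutant may not reach its optimum.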